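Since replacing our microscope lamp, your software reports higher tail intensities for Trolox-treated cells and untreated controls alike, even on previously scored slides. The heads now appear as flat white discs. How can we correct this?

The brighter lamp is almost certainly saturating the camera. Flat white heads mean those pixels have reached their maximum value, so head DNA is undercounted while the tails get brighter, inflating percent tail intensity on every slide.

1. Let the lamp warm up for about 15 minutes, then check that it is centred and lights the field evenly.
2. Choose an untreated slide, since its heads are brightest, and turn off any automatic exposure or gain.
3. Reduce exposure or gain until the brightest heads peak at about 70 to 80% of full scale, or roughly 200 on an 8-bit camera. A neutral density filter also works and slows bleaching. Changing display brightness won't help.
4. Check that faint tails remain detectable on a damaged sample, then fix these settings for the whole experiment.
5. Rescore a few old slides, which should return close to their previous values, allowing for fading.

If values remain high with unsaturated heads, recheck the background correction and the head and tail thresholds, which may have been tuned to the dim lamp. If that fails, send us a few original images with your settings.

Everything scored since the change needs imaging again, because clipped intensities cannot be recovered from saved images. Rescore the Trolox samples and their controls together, restaining both if they have faded.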